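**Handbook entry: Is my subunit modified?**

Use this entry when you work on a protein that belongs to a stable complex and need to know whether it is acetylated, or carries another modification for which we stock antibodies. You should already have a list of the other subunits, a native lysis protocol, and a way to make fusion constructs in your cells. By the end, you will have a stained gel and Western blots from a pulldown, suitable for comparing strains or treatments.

1. **Put the tag on a partner, and keep your protein untagged.** This choice matters most, so if you make only one preparation, make this one. Tagging the target is convenient, but it can suppress the very modification you are looking for. Small epitopes are not necessarily safe. Nor is a position far from known sites, since a protein's end may be required for modification elsewhere. Healthy cells and an assembled complex do not rule the problem out.

2. **Select the partner for yield and gel position.** It must bring down plenty of target, and its fusion must run where it cannot obscure that band.

3. **Wash without breaking the complex.** Your protein stays on the beads only through its partners. Septins withstand 300 mM sodium acetate with 0.5% NP-40, but other complexes need their own check.

4. **Silver-stain part of the eluate and blot the rest.** The stain shows recovery and real separation, which predicted masses cannot promise. Adjust the gel percentage if bands overlap.

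5. **Establish which band is yours.** With no tag to mark it, you need mass spectrometry or a deletion strain in which it disappears.

6. **Probe with two independent antibodies where available.** Acetyl-lysine antibodies differ in the sites they see.

7. **Report modification signal divided by target recovered.** Otherwise, a poor yield looks like a loss of modification. Record a blank bait as undetermined, because that protein is tagged.

8. **Validate follow-up constructs.** Compare any tagged target, including the parent of a plasmid mutant series, with the untagged protein by the same ratio. Do not presume that mapped sites produce the Western signal.

If no partner proves usable, precipitate with an antibody against the native protein or compare several tag positions. Bear in mind that the basis for this entry is unquantified blotting of one protein. The mechanism is unknown, N-terminal tags are untested, and a partner's tag may have its own effects.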